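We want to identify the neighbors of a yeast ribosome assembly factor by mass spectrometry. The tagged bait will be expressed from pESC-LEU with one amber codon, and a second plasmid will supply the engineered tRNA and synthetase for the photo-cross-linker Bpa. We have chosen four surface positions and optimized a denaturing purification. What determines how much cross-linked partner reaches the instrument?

A partner survives denaturing purification when it is covalently attached to bait. Approximately:

Recovered partner = Bpa-containing bait × fraction bound × cross-linking efficiency × recovery.

Optimizing purification improves only the last factor, while this vector threatens the first. pESC-LEU carries a leucine tRNA gene, starting 463 nucleotides upstream of the LEU2 start codon, that is reported to greatly impair Bpa incorporation. Because the factors multiply, that loss carries through to every partner, and scarce ones may fall below detection.

The first job is therefore to repair the backbone. Confirm that HpaI and SfoI cut only at their sites in the tRNA gene, digest with both, purify the backbone, and religate its blunt ends. Sequence the junction and check growth without leucine. Then build the four baits.

Before scaling up, confirm that full-length bait depends on Bpa and that a known contact cross-links only with both Bpa and UV. The evidence for interference is qualitative, so compare one bait on stock and repaired backbones if you need to know the gain.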